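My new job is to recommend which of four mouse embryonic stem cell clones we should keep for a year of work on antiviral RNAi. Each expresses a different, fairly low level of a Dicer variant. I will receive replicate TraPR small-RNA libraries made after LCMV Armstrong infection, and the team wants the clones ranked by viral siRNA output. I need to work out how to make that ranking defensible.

The combination of LCMV, stem cells and TraPR is what catches my eye. Such libraries hold abundant 21-nt terminal reads, just as infected spleen has a 20-nt peak of terminal reads with a non-templated 5′ G. A simple 21–23-nt total may overstate siRNAs, which could reorder closely matched clones.

I'll align with full termini and soft-clipping, counting up to three clipped bases toward length. After checking whether the reference contains the G, I'll flag terminal reads carrying it, including reverse-strand records with a trailing C. Then I'll build two rankings, with and without flagged reads, comparing counts and length peaks replicate by replicate. I'll also compare phasing on each strand, segment-wide and in the terminal 100 nt, looking for 22-nt steps beyond the end stack.

A changed order wouldn't prove that the flagged reads are junk. Some could be Dicer products, so I can't assume the filtered ranking is better. If the same clone wins both ways, I'll recommend it. If the winners differ, I'll present both counts and recommend keeping both clones.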